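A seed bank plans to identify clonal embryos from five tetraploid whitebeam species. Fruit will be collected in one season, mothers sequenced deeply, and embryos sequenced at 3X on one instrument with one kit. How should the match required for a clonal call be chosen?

One criterion is being sought for diverse material, and criteria fitted to clear positives tend to misplace weaker ones. In neuronal cultures, for instance, synapses silenced by an introduced enzyme pass as active when the accompanying fluorescent label is too faint to see. The faint positives here would be clones from an error-prone genotype, whose seed would be catalogued as outcrossed and misleadingly diverse.

Certain apple genotypes mismatch their own DNA enough to produce this error, even at matched ploidy, coverage and chemistry. The effect is unexplained, and only suspected in whitebeam. Test for it by sequencing one to three independent libraries per mother at 3X alongside the embryos. Compare these across mothers, then set fifth-percentile cutoffs jointly for those that agree and separately for any low-scoring group.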